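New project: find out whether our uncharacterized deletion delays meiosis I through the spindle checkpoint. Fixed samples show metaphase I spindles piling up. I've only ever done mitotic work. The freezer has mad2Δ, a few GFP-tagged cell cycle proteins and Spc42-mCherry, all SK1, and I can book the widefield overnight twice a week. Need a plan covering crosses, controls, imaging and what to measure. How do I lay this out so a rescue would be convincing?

Compare live metaphase I duration in four homozygous diploids: wild type, your deletion, mad2Δ and the double. A convincing rescue brings the double down to about the mad2Δ duration, which is the right baseline because mad2Δ itself shortens metaphase I.

Cross the deletion to mad2Δ, bringing in Spc42-mCherry and ideally Rec8-GFP, or otherwise Pds1-GFP. Avoid timing anaphase with Cdc14-GFP, since in mad2Δ meiosis its release often comes before metaphase I and could exaggerate a rescue. Dissect, genotype and mate fresh haploids to make two independent diploids per genotype. Check that tagged wild type sporulates normally.

Recover strains on glycerol, since SK1 readily goes petite, then grow for a day in YPD and 14 to 16 hours in acetate presporulation medium. Transfer to well aerated sporulation medium at OD600 near 1.8 and 30°C. Mount after about three hours and image all four together, taking seven slices 1 µm apart every five minutes for twelve hours. Use the first night to check that illumination does not reduce sporulation.

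Measure from spindle pole separation to abrupt loss of bulk Rec8 (or Pds1), and check that sustained spindle elongation accompanies it in each genotype. Keep earlier stages out of this interval, because mad2Δ slows the step from prophase exit to metaphase I. Score about 50 cells per genotype blind in each of three experiments, keeping arrested cells as censored observations.

Complement the deletion to confirm that it causes the delay, and confirm rescue with mad3Δ, which disturbs meiotic segregation less and preserves event order. Rescue by mad2Δ alone does not establish checkpoint dependence. A persisting delay suggests a checkpoint-independent contribution, such as impaired APC/C activation. Rescued timing may come with worse spore viability.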